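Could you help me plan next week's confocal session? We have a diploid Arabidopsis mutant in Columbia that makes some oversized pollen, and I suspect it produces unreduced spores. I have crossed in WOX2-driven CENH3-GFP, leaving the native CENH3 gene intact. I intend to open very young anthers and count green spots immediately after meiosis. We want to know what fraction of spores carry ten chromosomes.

Plan the session around late uninucleate microspores. Immediately after meiosis, your reporter is not yet visible, and spores typically contain one green autofluorescent dot that also occurs in wild type. Reduced and unreduced spores could therefore both score as one.

Begin with a range of bud sizes from a nontransgenic plant and a normal diploid reporter plant, keeping the settings identical. Look for buds where the nontransgenic dot has gone, which should happen at the mid-uninucleate stage, and nuclear reporter dots have become clear. Other labs report mixed results, so confirm this window before committing your mutant material.

Next, choose enlarged, vacuolate spores with one decondensed nucleus. Leave out any with doublets, which signal the first pollen mitosis. Take stacks through the entire nucleus, aiming for three replicates of at least 100 spores per genotype.

Finally, compare the distributions. The control should peak at five. Score mutant spores with ten dots, or just below ten, as probably unreduced, because merged centromeres lower counts. Divide their number by the total scored to get your fraction.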